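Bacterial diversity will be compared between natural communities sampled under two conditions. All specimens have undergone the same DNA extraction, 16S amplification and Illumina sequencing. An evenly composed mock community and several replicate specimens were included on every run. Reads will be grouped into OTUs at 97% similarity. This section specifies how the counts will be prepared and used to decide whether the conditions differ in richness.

The obvious choice would be whichever abundance cutoff returns the mock's known species count. We reject that rule because a mock of uniformly abundant organisms tolerates filtering that may remove around half the observed richness of a natural specimen.

Instead, we will strip out non-16S reads, including PhiX, and cluster with UPARSE, since uclust can add hundreds of artefactual OTUs. Table-wide singletons and doubletons will go, followed by OTUs under 0.005% of the grand total. Before unblinding, we will review each specimen's retained OTUs over a range of cutoffs, relaxing the default if it excludes convincing OTUs concentrated in a few specimens.

Mock sequences will be checked for expected members, mosaics and material from other libraries. Several-fold inflation will be addressed by tracing contamination and changing pipeline, for example to mothur.

Rarefied richness will then be tested across the same range. Laboratories disagree about whether gentle filtering is enough, so we will also report how well the mock and replicates agree between runs. Conclusions will concern relative differences only.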